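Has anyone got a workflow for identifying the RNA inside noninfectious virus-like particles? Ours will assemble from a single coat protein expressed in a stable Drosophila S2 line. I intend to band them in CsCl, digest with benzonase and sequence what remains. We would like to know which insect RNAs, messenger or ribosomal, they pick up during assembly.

The most valuable addition is a parallel preparation from cells that make no coat protein. With reovirus from mouse L929 cells, host RNA comes through extraction, CsCl and benzonase even when there are no shells to protect it. That does not establish the same for S2 cells, but it is good reason to check before equating survival with packaging.

1. Grow replicate producer and empty-vector cultures under the same conditions, including any inducer. Harvest equal numbers, for example 2 × 10^8 cells each, and save some total RNA.

2. Purify them identically. Take 250 µL from each control gradient exactly where the particles band in its partner, then digest and sequence both.

3. Try the reovirus thresholds in edgeR. Analyse genes with more than 1 count per million (CPM) in at least two samples. A candidate needs adjusted p < 0.01, enrichment of eightfold or more over control, and average log2 CPM above 0.5 in particle samples.

4. Validate candidates by RT-qPCR, using the same volume of each fraction.

5. Sequence the saved total RNA to see whether coat protein expression simply raises those transcripts. Background unique to producer cells can get through the filter.

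6. Measure rRNA separately, because particles that swallow RNA without preference could give the same read proportions as a trace of background. Dialyse band and control, and treat equal volumes with 1 U/µL benzonase at 37 °C for 1 h. Quench with EDTA and extract with a recovery spike. Run 18S RT-qPCR, including no-RT reactions and an extraction blank. A control with much more 18S than the blank, lying within two cycles of the band, means background can account for much of the rRNA. Any other outcome leaves it unexplained by the control and calls for a direct test of enclosure.

Follow up the validated, enriched transcripts, and keep rRNA off your cargo list until you have shown it inside the particles.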